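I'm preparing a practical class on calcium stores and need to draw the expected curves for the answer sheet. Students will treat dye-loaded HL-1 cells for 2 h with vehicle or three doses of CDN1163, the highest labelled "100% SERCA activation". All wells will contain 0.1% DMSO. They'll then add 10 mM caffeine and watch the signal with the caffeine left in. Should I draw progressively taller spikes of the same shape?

Solvent effects are what most instructors would query, but your DMSO is matched throughout. The weaker link is predicting a whole response from a drug's advertised function. That description records one thing it does, while a living cell reports everything it does, and observers tend to credit it all to the named target.

Your students should see taller peaks, but with tails that lengthen as the dose rises. Half-decay goes from about 3 s to the region of 50 s. They could easily decide that activating SERCA slows calcium removal, although other activators lift the peak and keep half-decay at 3–5 s. Removal in caffeine depends chiefly on the Na⁺/Ca²⁺ exchanger, which CDN1163 may impede, though this hasn't been shown directly.

Draw the curves taller and longer, after running the top dose yourself for three minutes, since the size may differ on your equipment. Take the "100%" label off CDN1163 and give it to vehicle. Have students sample at least every 2 s and tabulate two numbers per well: the rise above baseline as a percentage of vehicle, and the time taken to lose half of that rise. The answer sheet should read a markedly longer time as a sign of off-target action, which makes that well's peak an uncertain measure of store loading.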